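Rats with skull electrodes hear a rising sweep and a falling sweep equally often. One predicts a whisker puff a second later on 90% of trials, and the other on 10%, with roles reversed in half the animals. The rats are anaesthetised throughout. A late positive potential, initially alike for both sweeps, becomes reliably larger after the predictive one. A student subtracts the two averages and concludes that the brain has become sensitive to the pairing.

Question 1. When can such a subtraction mislead?

In speeded tasks, subjects may know a cue's meaning but prepare only sometimes, and the P300 can track that preparation. Reports are mixed, so check such data with speed-matched and fast-versus-slow comparisons.

Question 2. Does that concern apply here?

It does not, because anaesthetised rats are not preparing speeded responses on any trial.

Question 3. How should the student proceed?

She should keep her subtraction, computing predictive minus other amplitude for each rat and reporting its early-to-late growth with a confidence interval. Her interpretation is reasonable.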